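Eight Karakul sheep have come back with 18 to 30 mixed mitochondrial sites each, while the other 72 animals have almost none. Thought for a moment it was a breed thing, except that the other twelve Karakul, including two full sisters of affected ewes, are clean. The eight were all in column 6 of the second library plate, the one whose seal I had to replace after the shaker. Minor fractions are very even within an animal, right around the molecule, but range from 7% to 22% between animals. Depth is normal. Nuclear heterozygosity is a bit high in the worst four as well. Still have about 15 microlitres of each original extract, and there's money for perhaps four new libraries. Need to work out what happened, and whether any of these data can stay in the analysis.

This is almost certainly leakage between wells when the seal failed. One column, even minor fractions and raised nuclear heterozygosity all point to a second sheep's DNA. The extracts are probably fine.

1. I'll match each animal's minor alleles against the other haplotypes on plate 2, starting with columns 5 to 7. A match to a neighbour would pretty much settle it.
2. Next I'll estimate nuclear contamination in all eight from allele balance, using clean animals as the baseline. Mitochondrial copy number varies between extracts, so 7 to 22% needn't be the nuclear figure.
3. The major haplotypes can stay, flagged, if they sit cleanly on the tree. The two with clean full sisters should match them. I'll mask doubtful sites and exclude all eight libraries from heteroplasmy analysis.
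4. Nuclear data stay only where contamination is below about 2%, and I'll check that the results hold without them.
5. The four new libraries go to the worst nuclear cases, unless other affected animals matter more to the study. First I'll use 1 microlitre of each extract for PCR and Sanger across a few mixed sites, which should reveal a mixture near 20%, though not 7%. A mixed extract means resampling or dropping that animal.

The remakes need fresh unique dual indexes, and I mustn't merge them with the old reads.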